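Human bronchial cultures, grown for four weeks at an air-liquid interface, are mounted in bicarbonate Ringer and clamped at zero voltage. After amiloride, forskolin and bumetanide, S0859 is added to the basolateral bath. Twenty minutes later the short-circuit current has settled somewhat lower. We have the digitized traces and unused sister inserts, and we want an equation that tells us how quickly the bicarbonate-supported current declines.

The clamp reports the sum of all currents. If inhibiting uptake produces a first-order decline of amplitude A toward a plateau I∞, that contribution is I∞ + A·exp(−t/τ).

However, S0859 also evokes a small, brief rise, B(t). It survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. The recording is therefore

I(t) = I∞ + A·exp(−t/τ) + B(t).

Bumetanide has already removed over half the CFTR current, and S0859 removes little more, so B can matter greatly beside A. Ignoring it hides early inhibition, creates a false delay and distorts τ. The procedure follows from eliminating B.

1. Isolate it. Give sister inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. Record the response's height, duration and final level for each culture condition. If drug matches vehicle, no correction is needed.

2. Try making B zero. Find the lowest apical CaCCinh-A01 concentration and preincubation that remove it. The blocker can inhibit CFTR, altering A, so omit it unless it both suppresses the rise and spares forskolin-stimulated current.

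3. Record test inserts with amiloride, any accepted blocker, forskolin and bumetanide. Add S0859 on a stable plateau, and finish with CFTRinh-172 to establish zero CFTR current.

4. With B suppressed, fit the exponential after mixing. Otherwise, fit only after B has ended, or subtract the baseline-corrected control. Subtraction requires that control to return to baseline, since one ending lower contains real inhibition too. Even then it is approximate, because CFTR block changes chloride's driving force.

5. A single exponential gives the same τ from any starting point, so shift the window later and compare methods. If B obscures most of the decline, report only plateau inhibition.

The resulting τ is apparent because it includes drug access. This procedure is unvalidated for kinetics, and B's identity rests on limited pharmacology, so measure B in your own cultures.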